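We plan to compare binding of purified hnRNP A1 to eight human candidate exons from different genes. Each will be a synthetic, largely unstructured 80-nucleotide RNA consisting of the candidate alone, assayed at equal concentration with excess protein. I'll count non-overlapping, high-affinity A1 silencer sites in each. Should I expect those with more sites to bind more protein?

Counting silencers only inside candidates can mislead when the aim is to recognise real exons. Regional composition varies, and what best marks an exon is having fewer silencers than its own introns. A raw count misses that relationship.

For the omission to matter, however, the outcome has to be related to the surrounding sequence. You're measuring binding to RNAs that contain no intron at all. The protein encounters only the 80 nucleotides you counted, and accessible, high-affinity sites are the ordinary basis for predicting occupancy.

So yes, expect more sites generally to give more bound protein, though cooperative binding may keep it from being proportional. Count within each RNA as planned, and plot binding against that number.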